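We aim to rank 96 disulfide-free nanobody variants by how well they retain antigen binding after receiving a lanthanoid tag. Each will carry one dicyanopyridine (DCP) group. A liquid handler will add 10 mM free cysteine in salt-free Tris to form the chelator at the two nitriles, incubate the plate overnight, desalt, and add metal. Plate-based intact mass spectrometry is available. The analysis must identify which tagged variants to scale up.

The ranking is meaningful only for finished tags, so the dispensing program must change. On DCP-tagged GB1, a night in 10 mM cysteine leaves both nitriles untouched without salt, and converts just one with 300 mM NaCl. Salt possibly screens repulsion involving cysteine's carboxylate.

**Preparation.** We will exchange each DCP-nanobody into 50 mM Tris-HCl, pH 7.5, with 300 mM NaCl, and record its mass. Wells will then contain 50 µM protein, **0.5 M cysteine, 300 mM NaCl**, 50 mM Tris-HCl and 10 mM TCEP, adjusted to pH 7.5, for 30 minutes at 25 °C. This converts both nitriles on GB1 and goes nearly to completion on ERp29 and maltose binding protein.

**Classification.** Nanobodies need not share GB1's salt response, so every well will be measured again. Gains of 0, 104 and 208 Da indicate zero, one and two converted nitriles.

**Inclusion.** Incomplete wells will be held back. Only wells showing essentially complete conversion to +208 Da will proceed to desalting, metal loading and the binding ranking.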